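# Pyridine can end up attached to the sugar when an anomeric H-phosphonate is coupled

When a sugar's anomeric H-phosphonate is coupled to an alcohol with pivaloyl chloride in pyridine and then oxidised with aqueous iodine, pyridine can end up bonded to the anomeric carbon. With an axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate and octanol, this N-glycosyl pyridinium salt can be a major by-product alongside the intended phosphodiester. The usual solvent therefore cannot be assumed to leave the sugar intact.

The likely reason is that pyridine, a nucleophile in huge excess, displaces the activated phosphorus group. Alternatively, the group may leave on its own, with pyridine merely trapping the resulting cation. In that case, changing the base could remove the adduct while the same sugar is lost to hydrolysis. Judge any change by how much diester forms.

A workable alternative is 2,6-lutidine, whose hindered nitrogen is much less nucleophilic. Which stage produces the adduct is unknown, so replace pyridine in both. For octanol, conditions that work are 4 equivalents of alcohol and 4.5 of pivaloyl chloride in dry lutidine (2.4 mL per 0.1 mmol of H-phosphonate). For the allylic terpenols geraniol and nerol, 5 equivalents of alcohol and 2.5 of pivaloyl chloride work in about 1 mL per 0.1 mmol. Allow about a day at room temperature, sometimes two, following the coupling by ³¹P NMR. Then oxidise with 1.5 equivalents of iodine in 50:1 lutidine/water at 0 °C for one hour.

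In lutidine, both anomers of this sugar give diesters with these alcohols, typically in 30–40% yield, but a yield advantage over pyridine isn't established. Terpenol couplings also give by-products carrying pivaloyl in place of the alcohol, and lutidine itself may promote one of them.

To see whether the swap helps your substrate, split one batch and run both stages in each base, taking each reaction to completion. Before extraction, compare the amounts of diester by quantitative ³¹P NMR against an internal standard.

Pyridine remains the normal choice for non-anomeric H-phosphonates, which have no phosphorus group to lose from the anomeric carbon. Whether the adduct forms with the other anomer or other sugars, including acyl-protected ones, isn't established. If you use pyridine with them, look for the adduct by ¹H NMR or mass spectrometry, because its cation contains no phosphorus. For this sugar and close relatives, start with lutidine in both stages and plan for a day-long coupling and a modest yield.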